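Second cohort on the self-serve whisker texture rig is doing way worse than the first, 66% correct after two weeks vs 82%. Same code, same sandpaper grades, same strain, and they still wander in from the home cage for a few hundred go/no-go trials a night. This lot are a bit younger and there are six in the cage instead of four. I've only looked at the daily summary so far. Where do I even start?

My best bet is that six young mice produce more casual or interrupted visits, which get scored as trials. Start by splitting a few nights' data by mouse, comparing hits, false alarms and visit durations with cohort one at the same stage.

- If errors cluster in brief visits or when another mouse is close behind, suspect exploring and tailgating. Rescore both cohorts using only solo visits long enough to reach the texture. If durations show a distinct brief peak, put the cutoff just above it, regardless of texture or response. Keep the unfiltered scores too, since some quick exits are real no-go decisions. If the gap closes, require a nose poke or half-second hold to start trials.
- If one or two mice drag the average down, check their trial counts, since they may be getting crowded out. Plot accuracy against cumulative trials. If the cohorts overlap, they just need more time or access.
- If misses dominate even on proper visits, smaller mice may be filling up sooner. Look for a decline through the night and reduce the reward by about a third.
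- If false alarms dominate, they are probably responding impulsively. Add a few seconds to the timeout.

Check their whiskers today too, because one barber can handicap a whole cage and would need separating. While you're there, replace worn sandpaper and check that smaller mice can reach it.

If nothing stands out, run them as two groups of three for a week to test crowding directly.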